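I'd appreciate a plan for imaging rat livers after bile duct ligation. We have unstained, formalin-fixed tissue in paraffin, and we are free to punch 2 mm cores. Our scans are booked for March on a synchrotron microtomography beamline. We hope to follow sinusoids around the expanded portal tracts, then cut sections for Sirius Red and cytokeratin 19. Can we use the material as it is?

Images like the ones you want arise when X-rays shift slightly in phase as they cross tissue and wax. Over the distance to the detector, those shifts develop into fringes that mark the boundaries.

Laboratory scanners have much less flux and coherence, so liver in wax sometimes shows little even with narrow cores, long scans, drift correction and phase retrieval. That is when freeze-drying fixed tissue is worth considering, despite shrinkage to about 30% of its volume. You are scanning at a synchrotron, where that shortage does not apply, so use your paraffin material in the usual way.

1. Choose regions from an H&E section of each block, and punch the cores, including a spare for setup. Avoid cracks and bubbles, which produce strong artefacts.
2. Fix each core rigidly upright on a pin, and record its orientation.
3. Agree on energy, propagation distance and field of view with the beamline scientist. Aim for several voxels across a sinusoid. In a nearly parallel beam, voxel size is essentially the effective detector pixel size.
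4. Scan the spare first, collecting flat and dark images. Look for movement or wax damage, and reduce the dose if necessary.
5. Correct any drift, apply phase retrieval and reconstruct. Confirm that you can follow sinusoids from slice to slice.
6. Scan the remaining cores with those settings.
7. Re-embed the cores, section them and run your stains, including unscanned tissue from the same blocks as a control.
8. Match the slides to the volumes using vessels, allowing for distortion from cutting.

Results in paraffin vary between facilities, so check yours early. If the beamline accepts a test sample before March, send a core and compare its slices with stained sections cut from it afterwards.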